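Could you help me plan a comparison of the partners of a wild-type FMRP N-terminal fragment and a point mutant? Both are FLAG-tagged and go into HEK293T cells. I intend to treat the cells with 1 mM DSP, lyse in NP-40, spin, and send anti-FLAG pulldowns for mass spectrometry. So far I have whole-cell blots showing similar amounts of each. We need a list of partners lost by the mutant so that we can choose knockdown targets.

A list made that way could mistake differences in solubility for differences in binding. At 1 mM DSP, most of an FMRP fragment can end up in the pellet, probably tied into large RNA-protein networks, so you would be comparing leftovers. The dose that preserves solubility can be about 100-fold lower. Plan around 10 µM and run this pilot first.

1. Dissolve fresh DSP in dry DMSO at 10 mM (4.04 mg/mL) and prepare 100× stocks.
2. For each construct, treat washed cells in PBS with 0, 0.5, 1, 5, 10, 25, 50 and 100 µM for 30 minutes at room temperature. Halving 1 mM a few times could miss the window entirely.
3. Quench for 15 minutes with 20 mM Tris, pH 7.5.
4. Lyse in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. Spin and save both fractions.
5. Blot equal cell equivalents under reducing conditions for FLAG and for endogenous FMRP, a known partner.
6. Plot pellet signal divided by soluble signal. Take the highest dose before either protein's ratio clearly exceeds its untreated value with either construct. If 0.5 µM already raises it, go lower.
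7. Check that crosslinking occurred by looking for larger species on a non-reducing gel and comparing partner recovery with an untreated pulldown. The dose guidance rests on narrow evidence, and a benefit over omitting DSP is unproven.
8. Scale up with cell density and reagent per cell unchanged, and confirm bait enrichment. Score at least three replicates per construct against identically crosslinked cells lacking bait.

Then compare mutant with wild type, allowing for the amount of bait recovered. When choosing knockdown targets, remember that a lost partner may have been indirect or bridged by RNA.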